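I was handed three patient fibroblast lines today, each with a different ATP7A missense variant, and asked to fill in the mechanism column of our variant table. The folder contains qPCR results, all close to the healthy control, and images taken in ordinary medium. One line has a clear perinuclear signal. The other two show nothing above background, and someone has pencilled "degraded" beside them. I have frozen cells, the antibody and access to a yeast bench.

I should blot the two dark lines before letting "degraded" into the table. I can see endogenous ATP7A mainly because it piles up in the trans-Golgi network (TGN). Even wild-type protein nearly vanishes when copper scatters it. Given their normal RNA, my first guess is that these lines contain protein that is spread too thinly to see.

For a sound comparison, I'll restain all three with a Golgi marker, once after chelation with bathocuproine disulphonate and separately after copper loading. Healthy and ATP7A-deleted cells go alongside. Golgi signal that leaves with copper means regulated trafficking, and signal that stays means trapping. Anything dark in both conditions gets written down as unresolved.

The Western decides the unresolved cases. I'll load equal total protein and use the same two controls. If the band is normal, my entry will read "present, fails to concentrate in the TGN".

If it is weak or missing, I'll quantify transcript from that culture and sequence RT-PCR products across the affected exon. The qPCR in the folder isn't enough, because an apparent missense change can cause exon skipping while total RNA stays normal. Only with low protein and sound RNA will I suspect instability. Then I'll grow cells at 30 °C and 37 °C and run both on one blot. A stronger band at 30 °C would support a folding defect.

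Activity is a separate question. I'll express each cDNA in yeast lacking Ccc2, check expression and score growth under iron limitation. Since cDNA bypasses splicing, rescue won't prove that the patient's cells make active protein.

I also need to watch my wording. I can't claim vesicles or plasma membrane without fractionation or surface labelling. Dispersed variants may tend to keep activity and cause milder disease, but the evidence is slight, and I won't predict anyone's course or response to copper from it.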